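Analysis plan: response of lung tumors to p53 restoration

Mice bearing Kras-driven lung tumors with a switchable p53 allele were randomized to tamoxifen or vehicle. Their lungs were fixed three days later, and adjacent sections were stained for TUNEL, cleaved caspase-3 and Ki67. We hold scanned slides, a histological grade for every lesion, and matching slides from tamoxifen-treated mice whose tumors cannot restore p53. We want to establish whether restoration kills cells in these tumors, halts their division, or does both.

The cells were inside tumors in living mice when p53 was restored, so the sections can be scored directly. Killing can be underestimated when monolayers on plastic stand in for tumors, and that situation calls for measuring death in 3D Matrigel with monolayers alongside. Reports of this bias are mixed, so any later culture work should check it in the lines used. No culture step lies between these tumors and our measurements, and the standard analysis applies.

A reader blinded to treatment will count the positive fraction of tumor cells for each marker. We will average lesions within each mouse and grade, then compare tamoxifen with vehicle, using the mouse as the unit of replication. Grades will be reported separately, because the response may lie mainly in high-grade tumors. Mice unable to restore p53 will control for tamoxifen itself.

Increases in both TUNEL and cleaved caspase-3 will be read as apoptosis, and a fall in Ki67 as reduced proliferation. Both may occur together. Conclusions will refer to the day sampled.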